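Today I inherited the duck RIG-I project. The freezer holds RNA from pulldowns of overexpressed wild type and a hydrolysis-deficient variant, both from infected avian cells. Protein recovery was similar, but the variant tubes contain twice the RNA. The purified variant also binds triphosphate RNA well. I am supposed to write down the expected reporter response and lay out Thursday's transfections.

My first instinct is to predict half the activity per nanogram. But that assumes viral capture is unchanged. A sensor unable to release host duplexes probably fills up with them, leaving little protein for viral RNA, however well it binds pure ligand. I'll therefore predict roughly background, provisionally, since duck protein needs its own test.

I'll transfect equal masses, subtract a control pulldown's signal, and calibrate against serially diluted wild-type RNA. Then I'll double the variant's relative activity to account for yield. Anything far below one rules out dilution alone.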